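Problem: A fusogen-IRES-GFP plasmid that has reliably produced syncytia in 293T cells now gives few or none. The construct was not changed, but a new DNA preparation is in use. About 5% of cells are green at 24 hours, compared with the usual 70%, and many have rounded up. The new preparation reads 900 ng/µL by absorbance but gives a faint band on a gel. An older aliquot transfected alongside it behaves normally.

The new DNA preparation is almost certainly at fault, since the older aliquot clears the cells, reagent and protocol. It probably contains far less plasmid than the reading suggests, and with only 5% of cells transfected you would expect little fusion. I would make a fresh preparation and use the old aliquot meanwhile.

The likely problems, in order, are these:

1. RNA or other material is inflating the absorbance. Look for a diffuse smear near the bottom of the gel, and measure both preparations with a dye assay for double-stranded DNA, such as Qubit. An A260/280 of 2.0 or above suggests RNA, often from old RNase A. Too little DNA also leaves excess free transfection reagent, which could explain the rounding.

2. Endotoxin, salt or ethanol has carried over and is harming the cells. An A260/230 well below 2.0 suggests salt or other carryover, but endotoxin will not show up this way. Use an endotoxin-free kit, avoid overloading the column and remove all the wash buffer.

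3. The plasmid is degraded, rearranged or mixed with genomic DNA. Look for smearing, unexpected bands or material near the well. Mix gently during lysis and keep that step under five minutes.

The quickest check is to run a nominal 200 ng of each preparation side by side, both uncut and with a diagnostic digest. A correct but faint pattern means the concentration is wrong, while a different pattern means you should discard it. If the pattern is correct, you can try transfecting at the dye-measured concentration. Continued rounding would then point to contamination.

For the replacement, retransform the old aliquot into Stbl3 or NEB Stable, pick a fresh colony and use fresh RNase A. Include the optional nuclease removal wash if your kit has one, particularly with Stbl3. If that preparation also fails, send it for whole-plasmid sequencing. Set aside a few microlitres of the good aliquot now, before it runs out.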